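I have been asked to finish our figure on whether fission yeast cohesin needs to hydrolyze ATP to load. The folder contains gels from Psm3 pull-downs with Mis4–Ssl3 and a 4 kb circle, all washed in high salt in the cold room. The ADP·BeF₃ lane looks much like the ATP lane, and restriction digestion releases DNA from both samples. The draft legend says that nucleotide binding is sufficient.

Cold-washed beads also retain circles enclosed between the loader and Psm3, before ring entry. Cutting frees those too, so I cannot trust the legend yet. I will repeat the pull-downs and hold half of each washed sample at 32°C for 60 minutes in nucleotide-free 500 mM NaCl, leaving half on ice. Warming should clear the intermediate and largely spare loaded rings. After rewashing, I will score loading as twice the warm-retained DNA over input, against a no-nucleotide control. A time course will show whether an hour suits our preparation.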